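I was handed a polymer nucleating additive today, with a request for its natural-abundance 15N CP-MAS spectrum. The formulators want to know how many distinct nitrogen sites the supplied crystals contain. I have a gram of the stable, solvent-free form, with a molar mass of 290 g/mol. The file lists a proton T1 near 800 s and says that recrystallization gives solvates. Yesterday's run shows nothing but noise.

I need thousands of scans and can currently get about eighty daily. The protons set that pace, so their relaxation is what I must change.

My instinct is to grind lightly and keep additives out, but that could leave me waiting minutes per scan. Hard, dry milling with paramagnetic CuCl2 can shorten T1 by up to about a thousandfold with the lattice preserved, probably helped by spin diffusion.

For 1.6 mol%, I need 400 mg × (134.45/290) × 0.016/0.984, or 3.0 mg, of anhydrous salt with 400 mg of powder. I'll ball-mill that at 30 Hz for 30 minutes and retain the remainder.

The precedent is narrow, and my compound might bind copper or amorphize. I'll therefore compare diffraction before and after, and go easier on a new portion if it differs.

My saturation recovery delays will run logarithmically from 0.01 to 30 s, with a few very long extras. A slow tail means more grinding or salt, then rechecking diffraction and linewidths. Finally, I'll acquire at 1.3 × T1 and check my site count against crystallography.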